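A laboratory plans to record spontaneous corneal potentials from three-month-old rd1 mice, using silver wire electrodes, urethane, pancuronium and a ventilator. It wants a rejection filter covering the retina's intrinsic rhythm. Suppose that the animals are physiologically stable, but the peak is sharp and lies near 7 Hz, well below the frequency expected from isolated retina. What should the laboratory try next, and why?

Model answer. The means of making the measurement include drugs that reach living tissue in every subject. Such aids can change the process under study while routine signs of health stay normal. For example, a fluorescent marker for an endosomal lipid also ties up that lipid and scatters the cell's recycling compartment, yet cargo leaves the cell at its usual rate.

Here the anaesthetic corresponds to the marker, and stable physiology offers the same false reassurance as normal cargo release. Urethane is known, from a small amount of evidence, to move the rd1 peak to 7-8 Hz and reduce its width from about 5 Hz to about 1 Hz. Nobody knows how. A filter based on it would be too low and too narrow. Paralysis and ventilation do not produce this shift.

The laboratory should therefore keep its rig and change the anaesthetic. Fresh mice should receive intraperitoneal ketamine at 87.5 mg/kg with xylazine at 10 mg/kg. Surgical anaesthesia and ventilation must precede pancuronium, with top-ups timed beforehand in unparalysed animals and heart rate monitored throughout. The peak should now lie at 10-15 Hz. The filter should be built from these animals alone, probably centred near 11-13 Hz and at least 5 Hz wide, and left tunable.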